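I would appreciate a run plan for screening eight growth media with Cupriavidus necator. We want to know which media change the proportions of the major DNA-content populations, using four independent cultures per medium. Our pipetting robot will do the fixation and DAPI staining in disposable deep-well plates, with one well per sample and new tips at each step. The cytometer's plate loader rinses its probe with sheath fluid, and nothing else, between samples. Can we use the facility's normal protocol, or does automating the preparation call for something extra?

You can use the normal protocol. Automation calls for extra work on the wash when a machine prepares one sample after another in shared chambers and sends cleaner through them. On the OC-300, for instance, live Kocuria rhizophila gives a slightly different DAPI fingerprint after neat or 10% FlowClean, even with a double water rinse. Users of that sampler should wash with 1% instead. Your robot gives every sample new plastic, and your probe sees no cleaner between wells, so you have no cleaner concentration to optimise.

Here is how I would run the screen.

1. Harvest all cultures at a comparable growth stage. DNA distributions change through a batch culture, and you want the comparison to reflect the medium.

2. Assign the 32 samples to wells in random order, so that plate position and reading time do not track the treatment. Include the facility's usual cell-free blanks, an unstained control and a few aliquots of one reference culture.

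3. Have the robot fix the cells and adjust them to the same density. Keep the tip changes as programmed, since they prevent transfer between preparations.

4. Stain with one batch of DAPI solution for the protocol's stated time, with the plate protected from light.

5. Run the daily bead check and hold the detector settings constant for the whole plate.

6. Acquire the same number of cell events from each sample, using the default sheath flush. Review the blanks and reference aliquots as you normally would for background, probe carryover and drift.

7. Apply one set of gates to every sample and compare population proportions across media, treating each independent culture as a replicate.

Book the instrument and run the screen under the facility's existing protocol, with sheath fluid alone between wells.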